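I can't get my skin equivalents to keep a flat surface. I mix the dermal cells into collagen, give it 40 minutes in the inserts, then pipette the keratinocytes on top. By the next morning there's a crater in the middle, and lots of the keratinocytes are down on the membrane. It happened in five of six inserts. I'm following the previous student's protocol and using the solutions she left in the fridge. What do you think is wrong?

Most likely the collagen hasn't set properly, and pipetting punches a hole that lets the keratinocytes through. I'd suspect the inherited solutions, especially the neutralizer, since NaOH and bicarbonate both drift in storage.

Replace those and the 10x medium, and confirm that the final mix is pH 7.2 to 7.4. Cast cell-free gels with old and fresh solutions, then tilt them after 40 minutes at 37°C. If both run, replace the collagen.

For the next batch, allow 60 to 90 minutes, then add the keratinocytes in a small volume, slowly against the wall. Keep the medium levels similar inside and outside the insert.

If firm gels look intact after seeding but still crater overnight, suspect fibroblast contraction, and halve the cell density or raise the collagen to about 3 mg/mL.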